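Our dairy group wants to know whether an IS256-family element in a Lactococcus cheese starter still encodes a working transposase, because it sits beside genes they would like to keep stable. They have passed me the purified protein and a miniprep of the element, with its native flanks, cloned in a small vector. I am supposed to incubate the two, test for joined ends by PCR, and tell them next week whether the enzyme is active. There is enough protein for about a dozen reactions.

I must linearize the plasmid before adding any protein, using one cut in the vector that leaves the element and flanks whole. A miniprep is largely supercoiled, and that form can make a working copy-out/paste-in enzyme appear dead in a joining assay. I could end up reassuring the dairy group on the strength of a false negative.

The cut donor will be my main test, with the same amount of uncut plasmid next to it. The preference is known from just one relative, so this pair will show whether it applies here. I will also run a linear one-ended construct and a protein-free sample, keeping the enzyme submicromolar elsewhere. Once the reactions are stopped, I will digest the uncut sample, amplify outward through the ends and sequence candidate junctions.

If nothing appears, I will try integrating precleaved end oligonucleotides that include the whole subterminal binding site. For that test I want a supercoiled target, because the two steps can have opposite preferences. Neither assay will settle how often the element moves in the starter itself.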